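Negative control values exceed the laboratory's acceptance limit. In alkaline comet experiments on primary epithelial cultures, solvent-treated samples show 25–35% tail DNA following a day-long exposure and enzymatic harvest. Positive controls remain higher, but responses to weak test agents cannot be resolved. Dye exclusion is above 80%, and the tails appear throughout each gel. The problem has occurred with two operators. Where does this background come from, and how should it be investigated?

The background most likely arises during enzymatic harvest or the day-long incubation. Harvest is the first suspect, unless repair inhibitors such as HU/AraC are present, since these accumulate breaks on their own. Shared reagents or excessive electrophoresis come next. Uniform tails with two operators suggest a protocol problem, and dye exclusion shows only that membranes are intact.

In one run, compare frozen cells of known low damage, cultures straight from maintenance medium, cultures in exposure medium alone, and full solvent controls. Include a gentler harvest of untouched cultures, and test any inhibitors separately.

If only the frozen cells are low, suspect harvesting. Limit digestion to about 5 to 10 minutes or try Accutase, pipette gently, and chill and embed promptly under subdued light. If that fails, try an earlier passage or another donor.

If untouched cultures are low, the first addition that raises damage identifies the cause. Restore medium supplements, keep solvent near 0.1%, or dilute inhibitors or restrict them to the final 2 hours, as appropriate. Differentiated airway cultures may tolerate less inhibitor than monolayers, so for those, titrate around 0.25 mM HU and 2.5 µM AraC first.

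If the frozen cells are also high, replace the lysis and electrophoresis solutions, hold agarose at 37°C, and run cold at about 1 V/cm for 20 minutes.

Resume testing once controls meet the limit and a low positive control dose is detectable. Weak agents from the failed runs will need retesting.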